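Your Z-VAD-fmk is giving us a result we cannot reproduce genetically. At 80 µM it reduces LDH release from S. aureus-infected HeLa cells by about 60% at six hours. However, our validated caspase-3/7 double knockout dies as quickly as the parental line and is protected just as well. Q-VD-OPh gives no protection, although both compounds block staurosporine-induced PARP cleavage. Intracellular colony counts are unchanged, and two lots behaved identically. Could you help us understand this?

The protection is almost certainly off-target. Your knockout and Q-VD-OPh results argue strongly against caspases, and at 80 µM Z-VAD-fmk inhibits other cysteine proteases. There are three main candidates:

- Staphopain A, a secreted S. aureus cysteine protease, is my first suspect. It promotes epithelial cell death and Z-VAD-fmk inhibits the purified enzyme, though how much protection this explains inside cells is uncertain. Invasion and early replication do not need it, so unchanged colony counts fit. Titrate Z-VAD-fmk against purified enzyme or culture supernatant, with E-64 as a control.
- Cathepsins, particularly B, are well-established targets. Try CA-074Me at 10 µM and confirm any protection by knocking out CTSB and CTSL.
- Calpains are also inhibited and can drive lysis after toxin-induced calcium influx. Try calpeptin at 20 µM, then CAPNS1 knockout.

Start by comparing drug and vehicle using a staphopain A (scpA) mutant, its parent and the complemented strain. Sample from six to at least ten hours, because the mutant kills late and you need lysis to measure protection. Protection that persists in the mutant implies another target.

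Alongside, run one plate of your double knockout, comparing Z-VAD-fmk at 5 to 80 µM with matched Z-FA-fmk, 20 µM E-64d and the inhibitors above. Protection by Z-FA-fmk or E-64d supports a non-caspase cysteine protease, host or bacterial. These compounds overlap in specificity, so rely on genetics to name it: losing the right target should both mimic the drug and leave little further protection.

Include propidium iodide imaging to confirm the LDH result independently. If no candidate fits, use biotin-VAD-fmk pulldown from infected cells, with and without Z-VAD-fmk competition, and search the mass spectrometry data against both human and S. aureus proteins.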